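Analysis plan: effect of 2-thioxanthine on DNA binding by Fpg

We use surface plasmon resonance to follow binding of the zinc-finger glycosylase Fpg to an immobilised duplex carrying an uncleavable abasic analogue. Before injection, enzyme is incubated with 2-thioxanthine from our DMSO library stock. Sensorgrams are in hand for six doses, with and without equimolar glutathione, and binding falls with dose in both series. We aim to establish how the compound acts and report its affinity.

First, we will examine the stock by LC-MS and repeat the injections with fresh, reduced, DMSO-free compound. In DMSO, 2-thioxanthine can form a disulfide that oxidises zinc-bound cysteines, whereas the pure thione does not inhibit at 400 µM. A fitted affinity could therefore describe a reaction with a different molecule.

Both preparations will also be tested with a fivefold excess of TCEP over compound. The glutathione series cannot exclude oxidation, because equimolar thiol may only halve its rate.

Sensorgrams do not report zinc loss, so we will follow 5 µM enzyme with 100 µM of the zinc indicator PAR at 500 nm for an hour, without EDTA. Controls will be solvent alone, compound without enzyme, and xanthine. After calibration with zinc sulfate, with and without compound, zinc released per enzyme will be fitted to A(1 − exp(−kt)), and k compared across reductants.

Release that tracks binding loss at matched doses will prompt confirmation by non-reducing mass spectrometry. We will report an affinity only if dilution restores function and protein mass is unchanged.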